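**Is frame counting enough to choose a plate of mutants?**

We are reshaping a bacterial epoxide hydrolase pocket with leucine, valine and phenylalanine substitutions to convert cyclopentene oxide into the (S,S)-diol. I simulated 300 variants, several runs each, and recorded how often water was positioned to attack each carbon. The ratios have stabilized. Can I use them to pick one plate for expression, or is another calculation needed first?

**Best answer**

Go ahead and pick your plate from those ratios. Counting near-attack conformations is a useful screen for a small aliphatic substrate like cyclopentene oxide.

The time to hesitate is when a reacting carbon carries something large or conjugating, as in an aryl epoxide. Selectivity can then hinge on crowding and ring alignment in the transition state, which classical simulations never reach, and you would compare both pathways in a large DFT cluster. Your epoxide carbons belong to a compact saturated ring with no such attachments. The phenylalanines you introduced are on the protein, so they do not trigger that concern.

Confirm which carbon leads to the (S,S)-diol, keep the geometric criteria identical across variants, and sort by the fraction of reactive frames pointing that way. Prefer candidates whose preference holds across runs and that reach reactive poses reasonably often. Put the parent on the plate as a control, then measure conversion and enantiomeric excess, as you would after any computational screen.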